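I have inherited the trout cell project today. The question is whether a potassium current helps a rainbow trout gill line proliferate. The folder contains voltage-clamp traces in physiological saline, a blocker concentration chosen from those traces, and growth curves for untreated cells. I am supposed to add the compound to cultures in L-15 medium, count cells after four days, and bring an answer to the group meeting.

Those traces only tell me about saline. Medium can blunt a blocker within minutes, even if I omit serum, so unchanged growth could reflect underdosing. I don't know whether this compound is affected. I'll incubate doses up to several tens of times higher in L-15, for 15 minutes and for four days with cells, then apply them under voltage clamp. Using drug-free medium as my control, I'll calculate block as 100 × (1 − drug current / control current). My growth assay must reach a dose that still blocks strongly on day four, or a null stays inconclusive.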